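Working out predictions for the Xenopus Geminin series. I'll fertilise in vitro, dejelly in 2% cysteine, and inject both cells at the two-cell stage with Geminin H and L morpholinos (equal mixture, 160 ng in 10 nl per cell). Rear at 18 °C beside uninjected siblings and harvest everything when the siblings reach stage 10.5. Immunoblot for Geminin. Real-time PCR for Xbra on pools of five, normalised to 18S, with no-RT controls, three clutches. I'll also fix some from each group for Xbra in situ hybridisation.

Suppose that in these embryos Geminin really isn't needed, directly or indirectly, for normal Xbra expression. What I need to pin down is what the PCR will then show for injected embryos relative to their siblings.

The obvious prediction is an Xbra/18S ratio near 1 relative to siblings, with Geminin reduced on the blot.

That requires the injection to be otherwise harmless. However, 160 ng per cell is 320 ng per embryo, roughly five to ten times a usual morpholino dose. At that load, nonspecific toxicity and developmental delay are likely, and uninjected siblings share neither. Harvest is also timed by the siblings. Xbra rises steeply from late blastula into early gastrula, so lagging embryos will contain less, while 18S is overwhelmingly maternal and stays steady.

The other checks won't separate this from a Geminin requirement. The blot confirms only depletion, the in situs would show the same loss, and three clutches would reproduce it. I need to titrate to the lowest depleting dose, include dose-matched control morpholino, check staging independently, and test rescue with morpholino-resistant Geminin RNA.

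As designed, Xbra will probably read lower in injected embryos, perhaps markedly, even though Geminin isn't needed for its expression.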